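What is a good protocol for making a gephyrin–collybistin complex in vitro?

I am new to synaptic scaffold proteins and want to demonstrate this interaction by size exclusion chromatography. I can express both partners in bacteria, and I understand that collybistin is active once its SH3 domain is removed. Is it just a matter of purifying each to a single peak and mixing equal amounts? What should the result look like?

It depends on which gephyrin peak you keep. Clean trimers mixed with your collybistin in plain buffer will look like the two individual traces added together. Stable assembly seems to need E-domain dimerization, which is suppressed in trimers, and weaker complexes can fall apart during chromatography. You need gephyrin's higher oligomers or added brain lipids, preferably both.

When purifying gephyrin, resist throwing away the material around 1.2 MDa as aggregate. Make it one pool and the trimers another. Dissolve dried Folch fraction I in buffer with 1% dodecyl maltoside (DDM), and set up each pool with collybistin, plus or minus lipid, all at about 17 µM. Give the samples 30 minutes on ice and centrifuge them. Run them on Superose 6 in reducing Tris (pH 7.5, 150 mM NaCl), including 0.01% DDM when micelles are present.

The complex appears in the void, nominally beyond 5 MDa, which tells you neither its real mass nor its stoichiometry. Compare void heights, then quantify how each protein's bands divide among void, free gephyrin and free collybistin fractions. Expect similar yields from oligomers without lipid and trimers with it, and the highest from oligomers with it.

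For defined micelles, use 10 mol% phosphoinositide in POPC. PI(4,5)P2, PI(3,4)P2 or PI(3,4,5)P3 should roughly double the oligomers' void peak, whereas PI(3)P should not help. Only brain extract is known to rescue trimers.

Always run each protein by itself with the micelles, as lipid changes where collybistin elutes. DDM or POPC alone should not promote assembly, and dimerization-deficient gephyrin should stay negative. Receptor-loop binding helps show that your oligomers are not denatured.

The evidence covers a narrow set of conditions, so confirm the pattern with independent preparations. SH3-containing collybistin or gephyrin from eukaryotic cells may differ, and a Ser325 phosphomimetic in gephyrin blocks assembly regardless of pool or lipid.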